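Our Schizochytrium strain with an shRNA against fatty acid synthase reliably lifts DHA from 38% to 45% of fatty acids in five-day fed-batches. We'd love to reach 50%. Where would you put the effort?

I'd put the effort into the fed-batch conditions first, since five more points may be reachable without another strain. In order, I'd try these:

1. Cool the lipid accumulation phase. Grow at your usual temperature, then drop to about 20 to 22 °C when nitrogen runs out. This often raises the DHA share, though it may lengthen the run.
2. Reduce oxygen transfer at the same stage. The PUFA synthase doesn't need molecular oxygen, and moderate limitation often favours DHA. Compare your current setting with about 5 to 10% dissolved oxygen.
3. Adjust the finish. Sample every 12 hours from day four to six, and try letting glucose run out for the last 12 hours. Saturated storage fat tends to be consumed first, enriching DHA at some cost in oil.
4. Return to the strain if those stall. Knockdown in Schizochytrium tends to fade during a run even with a steady promoter, possibly because it lacks an RNA-dependent RNA polymerase (RdRP) to amplify silencing. Check fatty acid synthase mRNA against the parent at 24, 60 and 96 h. If knockdown fades and palmitate climbs late, test the same construct with and without fission yeast RdRP. If hairpin expression itself drops, drive the shRNA from a promoter that stays active under nitrogen starvation. If palmitate stays low, try boosting the PUFA synthase or its activating phosphopantetheinyl transferase.

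Start with two temperatures crossed with two oxygen levels, then confirm the winner in triplicate. Judge it on DHA in grams per litre as well as percentage, since simply making less oil can get you to 50%. Watch DPA too, because it comes from the same synthase and often rises alongside DHA.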